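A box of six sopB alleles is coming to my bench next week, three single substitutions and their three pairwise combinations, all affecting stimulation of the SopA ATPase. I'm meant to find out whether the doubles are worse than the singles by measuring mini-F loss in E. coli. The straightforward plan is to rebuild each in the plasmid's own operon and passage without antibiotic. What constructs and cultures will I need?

I need an assay with room to show degrees of damage. In their own operon, poorly stimulating SopB variants raise mini-F loss severalfold at most, so singles and doubles could all look mild and I might wrongly decide that combining changes costs nothing. When sopAB comes from a second plasmid at around ten times the usual level, such variants raise loss hundreds of times and separate according to their biochemical defects.

That means two constructs per allele. Besides the rebuilt mini-F, I'll make a pSC101 clone with the operon and its Shine-Dalgarno sequence under the lac promoter. It goes into a LacI-free host with a mini-F that has sopC but lacks sopAB and active ccdB.

After pregrowth under selection, I'll release mini-F selection in supplemented M9 glycerol at 37°C, plate timed samples on LB and replica-plate to get loss per generation. I want three repeats, wild-type and partition-free controls, and a SopA blot.

The rebuilt plasmids will tell me what mini-F naturally tolerates. I'll compare each double with its two singles using the second-plasmid rates.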